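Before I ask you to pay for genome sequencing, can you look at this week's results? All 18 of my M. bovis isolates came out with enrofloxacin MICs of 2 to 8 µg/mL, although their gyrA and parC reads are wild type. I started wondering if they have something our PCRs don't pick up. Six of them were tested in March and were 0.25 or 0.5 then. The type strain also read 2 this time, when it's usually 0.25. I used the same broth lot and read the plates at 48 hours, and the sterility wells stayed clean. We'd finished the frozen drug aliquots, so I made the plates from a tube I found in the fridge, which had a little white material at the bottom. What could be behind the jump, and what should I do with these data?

The fridge tube is the likely cause, so hold off on genome sequencing. Your type strain rose eightfold along with the isolates, which points to too little active drug in the wells.

1. Most likely, the enrofloxacin precipitated. It dissolves poorly near neutral pH, and the white material fits. Make fresh stock from powder, for example at 1,280 µg/mL corrected for potency. Start with half the water, add 1 M NaOH dropwise until dissolved, then make up to volume.
2. The tube may have been old, contaminated or a weaker working dilution. Fresh stock fixes these too, so don't try to rescue it.
3. A dilution error or heavy inoculum is less likely. Check your calculations and confirm 10³ to 10⁵ CFU/mL by plating.

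Run the type strain and two March isolates against fresh stock and the fridge tube side by side. If only fresh stock restores the earlier MICs, repeat all 18 with it and freeze dated, single-use aliquots. If both read high, check the inoculum, then try another powder lot and a new vial of the type strain.

Record this week's run as a quality control failure, and don't report or rescale the MICs. Sequencing is worth revisiting for any isolate that stays high in a valid run.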